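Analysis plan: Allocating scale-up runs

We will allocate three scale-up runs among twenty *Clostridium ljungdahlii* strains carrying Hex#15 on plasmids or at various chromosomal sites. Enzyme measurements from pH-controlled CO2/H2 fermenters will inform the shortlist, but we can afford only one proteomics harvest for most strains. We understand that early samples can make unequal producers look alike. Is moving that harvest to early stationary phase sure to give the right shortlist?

It is the first time point to try, but it is not guaranteed. Similar early totals can separate nearly threefold between plasmid and integrated Hex#15 strains. That is known for one integration site, so rankings across sites or between plasmids need checking.

**Calibration.** We will locate growth plateaus from pilot optical density, pH and product curves. A few strains covering both formats will then run in triplicate with common gas and pH settings, and equal antibiotic wherever resistance permits. Each will be sampled in early exponential phase and on its own entry into stationary phase.

**Analysis.** Enzymes will be quantified against peptide standards as ng per µg of soluble protein, then summed by operon and pathway. We will compare the ranking at each harvest with the ranking by final titer. The remaining strains will be harvested at whichever stage agrees better.

**Decision.** Every culture will continue until production levels off. Enzyme levels will help explain differences, and the three scale-up runs will go to the strains with the highest final titers.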